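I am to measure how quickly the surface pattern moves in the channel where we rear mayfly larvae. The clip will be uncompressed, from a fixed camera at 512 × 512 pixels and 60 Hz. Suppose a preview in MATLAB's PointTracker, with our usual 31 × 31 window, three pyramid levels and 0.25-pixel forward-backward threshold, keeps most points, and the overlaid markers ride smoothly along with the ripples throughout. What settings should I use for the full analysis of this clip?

Water makes me pause, because these settings are known to misbehave on flowing surfaces without distinct objects. Points make large false jumps, and a 0.25-pixel threshold throws out most tracks. If I were facing that, I would move to a 129 × 129 window with one pyramid level, accepting slower computation for fewer jumps, and loosen the threshold to a workable 8 pixels.

But the preview I am supposing has neither symptom. Most points pass the strict threshold, so I have plenty to analyze, and the markers stay with the visible motion, so there are no jumps to suppress. The problem is absent from this clip. A bigger window would cost time and could smooth over real local motion, while a looser threshold would admit extra tracks without improving their accuracy.

I will take velocities as v(t) = x(t+1) − x(t), describe them as image motion, and write down how I selected the tracks. For the full run, I am keeping the 31 × 31 window, three levels and 0.25 pixels.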